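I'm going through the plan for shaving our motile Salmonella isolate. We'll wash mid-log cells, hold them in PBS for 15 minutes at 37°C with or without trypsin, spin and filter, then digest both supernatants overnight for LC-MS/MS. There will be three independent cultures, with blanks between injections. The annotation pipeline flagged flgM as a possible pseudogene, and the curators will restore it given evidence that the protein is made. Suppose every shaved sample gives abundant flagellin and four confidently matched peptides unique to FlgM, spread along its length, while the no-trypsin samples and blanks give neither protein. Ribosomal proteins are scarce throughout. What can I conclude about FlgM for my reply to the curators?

The curators need to know whether FlgM is made, so I start with the identification. It is a small protein of about 97 residues, and four unique peptides spread along it would cover a substantial share. One chance match is possible, but the same four in three independent cultures is not a credible accident. Clean blanks argue against carryover, and uniqueness argues against misassigned flagellin fragments.

The trypsin dependence tempts me to call it a surface protein. However, FlgM is an anti-sigma factor that works in the cytoplasm and is exported through the flagellum once the hook is complete. Scarce ribosomal proteins make lysis an unlikely source, since ribosomes number in the tens of thousands per cell and should be conspicuous before FlgM is. They say nothing against export from intact cells.

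Could export matter within 15 minutes? Proteins diffuse along a short flagellar channel in seconds, but transit time rises roughly with the square of its length, so long filaments deliver much more slowly. Even one molecule every ten seconds from each of a billion cells would give over a nanogram, enough to detect. If trypsin damaged filaments or their caps, it could increase that release. It might also cut a trace of secreted FlgM into peptides that survive filtration better than the intact protein. The empty control therefore cannot distinguish surface exposure from trypsin-dependent release or recovery.

Every one of those routes still requires the cells to have translated FlgM. The remaining concern is a truncated product from a damaged gene, which peptides along the whole length make unlikely. Motility adds little, because cells lacking FlgM can still swim.

I would tell the curators that FlgM is produced in this isolate and ask them to restore the gene, making no claim about surface location or function. My one check would be to map the peptides onto the isolate's own sequence and confirm that they extend beyond the flagged defect. Given those results, I would be very confident of expression.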